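Whenever a score responds to something incidental, it can hand first prize to the wrong candidate. Imagine searching a stained slide for the spot where a small infrared image belongs. A standard score rewards consistent correspondence without asking what corresponds. Tissue on glass counts, so a region mixing the two can defeat the correct one.

Now imagine timing waves as they cross the brain. A coarse electrode grid makes intricate waves seem faster, probably because timing gradients in different directions cancel. The condition with more intricate waves can wrongly come out fastest. In both cases, applying one procedure to everything fails to make the contest fair.

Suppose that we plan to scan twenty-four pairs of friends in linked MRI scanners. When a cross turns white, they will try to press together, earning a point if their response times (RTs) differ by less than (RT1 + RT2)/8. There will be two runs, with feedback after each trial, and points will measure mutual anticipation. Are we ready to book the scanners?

Ask what could collect points in the absence of anticipation, because pairs with plenty of it will be overrated. Where we had glass and intricacy, we now have the sameness of quick reactions. Two independent racers averaging 300 ms, with a standard deviation of 40 ms, would win roughly four times in five. We would call that teamwork.

So we narrow the margin smoothly for fast presses. Under 1.6 s, let A = (exp(RT) − 1)/2.5; elsewhere, let A = RT. The raw gap must be below (A1 + A2)/8. We tell players that responding fast makes the task harder, concealing formula and breakpoint. Our imaginary racers still win nearly half, and real laboratories report mixed results. Before booking, then, pilot both strategies, and tighten the fast margins if racing matches coordination.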